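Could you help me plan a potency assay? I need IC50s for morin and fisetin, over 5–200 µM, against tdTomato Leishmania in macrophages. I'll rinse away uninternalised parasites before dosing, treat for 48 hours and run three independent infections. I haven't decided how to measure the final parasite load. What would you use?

Most people would worry first about parasites left outside the cells, but your rinse addresses that.

I'd think about putting fluorescent compounds into a system with a fluorescent reporter. When a second source contributes to a reading, real changes in the first get buried. That is probably why adrenal cells with little calcium indicator seem to respond so weakly: their own glow dominates the baseline.

Your second source would probably be flavonol retained by the cells. Although these aglycones emit mainly green, red background appears from around 30 µM for fisetin and 75 µM for morin, with thresholds that may differ on your equipment. It looks like surviving parasites, so you would underrate both compounds.

Since washing and subtracting blanks may leave it in place, take your IC50s from counts. Infect chamber slides, fix, stain with Giemsa and examine 200–500 macrophages per culture under oil. Multiply the percentage infected by the mean amastigotes per infected macrophage, convert to inhibition against vehicle, and fit by nonlinear regression. If you also want plate readings, first clear each concentration using treated, washed, uninfected macrophages.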